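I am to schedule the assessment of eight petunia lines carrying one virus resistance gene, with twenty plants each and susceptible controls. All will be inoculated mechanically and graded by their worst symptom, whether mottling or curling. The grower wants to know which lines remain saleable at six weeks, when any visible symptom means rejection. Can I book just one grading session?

Failed inoculation could flatter the lines, but the susceptible controls will reveal that. What gives me pause is one grade covering two symptoms, since an unchanged part can bury a changed one. A kinase's effect on a few protein complexes likewise disappears when all are measured together. A single gene can greatly reduce virus and discoloration yet leave curling, and my grade would miss that benefit.

It may well happen here, but it cannot change my answer. A green, curled petunia is still rejected, so the worst symptom is exactly what the grower needs to know. I will book one session at six weeks, confirm that the controls are diseased, and report each line's proportion of symptom-free plants.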